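Stress granule assays can test whether the androgen receptor helps drug-treated prostate cancer cells gather RNA and protein into clusters. Under mild stress, receptor knockdown slows the clustering. Under the customary severe stress, the difference disappears, probably because the cells no longer need the help.

Similarly, a yeast mutant can import proteins into peroxisomes normally despite faulty transport, because the carrier Pex7 is so plentiful. Reducing the carrier uncovers the fault. In each case, ample drive or supply conceals a shortfall.

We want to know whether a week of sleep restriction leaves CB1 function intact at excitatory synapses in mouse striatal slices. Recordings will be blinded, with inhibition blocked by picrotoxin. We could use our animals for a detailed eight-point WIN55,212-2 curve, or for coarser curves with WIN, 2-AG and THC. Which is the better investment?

The first option stakes everything on one strong activator, whose effect may persist long after the machinery starts to fail.

- Severe stress corresponds to high-efficacy WIN.
- Surplus Pex7 corresponds to CB1 receptors that WIN probably doesn't need.
- Normal granules or import correspond to normal synaptic inhibition.

The likely error is a false verdict of no damage. Finer dosing, which helps with stress, may not help here. In hippocampal cultures, WIN's curve and EC50 can be unaltered by a CB1 deficit that nearly abolishes endocannabinoid signaling. Other labs' findings are inconsistent, so treat this as something to check in striatum.

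Choose the three agonists. Start endogenous 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM, going higher if slices require it, and stimulate at 0.1 Hz. Read weaker responses to both as impaired CB1 signaling, even beside a normal WIN curve.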